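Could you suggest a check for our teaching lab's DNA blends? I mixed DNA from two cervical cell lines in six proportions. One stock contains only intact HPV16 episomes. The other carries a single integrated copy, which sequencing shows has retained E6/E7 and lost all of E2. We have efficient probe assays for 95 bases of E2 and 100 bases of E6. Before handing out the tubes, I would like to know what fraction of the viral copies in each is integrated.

The usual approach is the E2/E6 ratio, whose weakness is that it overlooks any break outside the short E2 target. That matters in patient samples with unknown breakpoints, where you would cover E1 through L1 with 1–2 kb amplicons. Your only integrant, however, is known to lack E2 entirely. Every integrated copy contributes E6 alone, and every episome contributes both targets. Longer amplicons would have nothing further to find, so use the assays you have.

1. Run E2 and E6 in triplicate on each blend, with a separate standard curve for each assay.
2. Include a no-template control and both unmixed stocks. The episomal stock should give a ratio near one, and the integrated stock a ratio near zero.
3. Calculate the integrated fraction as 1 − (E2 copies ÷ E6 copies).
4. Report the spread between replicates, since a fraction of a few percent will be lost in the noise.

Label the results as fractions of viral copies. They may differ from your pipetting proportions, because the stocks can carry different viral loads.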